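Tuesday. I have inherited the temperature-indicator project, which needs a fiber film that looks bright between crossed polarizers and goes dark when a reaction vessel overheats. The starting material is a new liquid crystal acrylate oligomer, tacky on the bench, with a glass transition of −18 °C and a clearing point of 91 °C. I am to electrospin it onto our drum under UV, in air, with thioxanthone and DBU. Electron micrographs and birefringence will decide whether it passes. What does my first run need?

My instinct is to keep the drum cool to preserve order. But this material stays fluid until it crosslinks, so what I really need is early gelation. I will start with the drum surface near 50 °C, comfortably below clearing. Faster curing should outweigh the extra flow and relaxation, giving sharper, better aligned fibers. That explanation is inferred, and I cannot assume it holds for my oligomer, so I will also spin an unheated film. I will wash both in dichloromethane before comparing them by electron and polarized microscopy.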